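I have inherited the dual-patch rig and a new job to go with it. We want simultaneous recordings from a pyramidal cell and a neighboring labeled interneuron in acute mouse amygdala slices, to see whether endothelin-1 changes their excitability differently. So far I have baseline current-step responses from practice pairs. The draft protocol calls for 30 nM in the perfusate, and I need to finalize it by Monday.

Recording both cells together seems well controlled, but both pipettes sit in tissue threaded with vessels that can still contract. Endothelin-1 constricts them at 1 nM and above, and recordings fail, probably through movement. At 30 nM I could lose spikes on both channels and conclude that both cell types respond. If one recording failed first, I might even call that selectivity. I need a dose that leaves the vessels alone, probably about 200 pM, which is 150 times less than the draft specifies.

1. I will dilute serially to 100 nM, then put 25, 50 or 100 µL into 50 mL of perfusate for 50, 100 or 200 pM.

2. With a new slice for each concentration, I will film a large vessel near the pair before and during wash-in. Any narrowing or tissue drift means going lower.

3. I will take the highest concentration at which the vessel is unchanged and series resistance on both electrodes stays within 15% of baseline for 30 minutes. I won't push into constricting doses to separate the cell types more clearly.

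4. Each cell will get 500 ms pulses from 0 to 500 pA for firing rate and threshold current, and other pairs will get vehicle on the same schedule. Pyramidal cells should fire less but still spike when driven. I have no prediction for interneurons.

5. At the same dose, I will test receptor dependence with 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA. Each also gets run alone, since BQ-788 can raise firing by itself.

Those controls could not salvage 30 nM, because vehicle never constricts vessels and the blockers act on vascular receptors too. The evidence behind 200 pM is slim, and the gap up to 1 nM is uncharted, so my own vessel movies have to confirm the choice.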